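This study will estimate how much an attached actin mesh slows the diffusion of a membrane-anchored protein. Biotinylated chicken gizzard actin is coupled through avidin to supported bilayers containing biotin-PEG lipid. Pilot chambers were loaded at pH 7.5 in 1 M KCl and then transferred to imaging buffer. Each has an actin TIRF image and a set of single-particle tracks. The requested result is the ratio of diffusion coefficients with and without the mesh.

The obvious analysis would divide diffusion in chambers given actin by diffusion in chambers without it. However, a ratio near one could simply mean that no mesh formed. Molar salt screens the attraction that brings negative actin to positive avidin, reducing biotin capture as well as nonspecific adsorption.

We will therefore score coverage by stationary filament lines before analysing tracks. Sparse chambers will not count as tests of a mesh. Replacements will be loaded at 50 mM KCl, with ten-minute additions of 10–100 nM actin until density is constant. Any preparation requiring high salt will use neutravidin, which loads at either concentration. Acidic native streptavidin is another option at 0.5–1 M.

Specificity will be assessed independently with biotin-blocked linker, and substantial retention on blocked avidin will trigger a change to neutravidin. Support for these conditions is mostly qualitative, so coverage will be measured again in imaging buffer.

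Only then will we calculate the ratio, using verified meshes and actin-free bilayers with the same linker and buffer history, and report it alongside coverage.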